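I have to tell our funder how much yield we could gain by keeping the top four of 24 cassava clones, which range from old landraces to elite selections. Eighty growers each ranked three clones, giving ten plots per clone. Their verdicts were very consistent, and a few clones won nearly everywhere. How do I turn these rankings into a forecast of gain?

A quick forecast would probably understate the gain, which equals selection intensity × accuracy × genetic SD. Clones that nearly always win or lose get enormous variances, so an inverse-variance weighted mixed model practically ignores them and shrinks that SD.

Plot each clone's estimation variance against its rank-derived mean. If the tails explode, keep every clone, report the order and postpone the forecast until you add plots. About 30 per clone generally suffice when genetic SD is under twice residual SD. Beyond that, you may need over 100.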